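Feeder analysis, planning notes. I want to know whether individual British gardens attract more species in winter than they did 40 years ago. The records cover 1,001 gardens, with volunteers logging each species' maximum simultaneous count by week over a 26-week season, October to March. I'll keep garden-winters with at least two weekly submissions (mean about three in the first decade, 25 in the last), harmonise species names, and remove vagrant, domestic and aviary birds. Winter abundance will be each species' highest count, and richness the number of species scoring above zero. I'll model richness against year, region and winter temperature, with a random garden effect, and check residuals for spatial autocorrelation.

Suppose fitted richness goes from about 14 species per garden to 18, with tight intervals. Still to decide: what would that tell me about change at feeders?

Richness here is a cumulative list, so each extra week can add species and never remove one. Regular visitors appear almost immediately, but occasional ones depend heavily on effort. A species with a 10% chance of being recorded each week has roughly a 27% chance of making a three-week list and a 93% chance over 25 weeks. Just six such species would add about four to the total with no change in the birds at all.

The rise from 14 to 18 therefore can't tell me that gardens attract more species. Effort rose about eightfold and could explain all of it. The two-week minimum, garden effect and spatial checks don't correct this, and tight intervals only make a biased estimate precise.

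I'll instead subsample garden-winters to the same number of weeks, matched by time of season, and refit over many draws. As a cross-check, I'll model species per weekly submission. Highest counts also grow with effort, so abundance needs the same treatment. Only a rise that survives equal effort counts as evidence of change at feeders.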